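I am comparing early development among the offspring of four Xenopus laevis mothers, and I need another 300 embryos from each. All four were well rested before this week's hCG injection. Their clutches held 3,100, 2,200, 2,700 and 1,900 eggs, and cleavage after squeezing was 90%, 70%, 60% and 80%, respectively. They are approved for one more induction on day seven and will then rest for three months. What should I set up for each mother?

Set up about 520, 660, 770 and 580 eggs, in the order you listed the mothers. Each figure comes from 300 / (0.65 × p), where p is that female's cleavage proportion this week, and is rounded up.

Egg supply is unlikely to limit you. Although oocytes take weeks to grow, the ovary carries all stages at once, and a clutch laid seven days later is on average just as large. What may decline is the fraction that fertilises. If you divided by this week's proportions alone, you could end up with only about 200 embryos per mother.

Individual frogs stray far from these expectations, and a whole clutch can fail. Label dishes by mother, look for cleavage at the earliest opportunity, and keep sperm ready to inseminate more eggs.

The loss of fertilisability is only tentatively established, and applying 0.65 to high rates from squeezed eggs is an extrapolation. To check it, track mean day-seven cleavage divided by mean initial cleavage across several cycles, with rested females tested on the same day with the same sperm.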